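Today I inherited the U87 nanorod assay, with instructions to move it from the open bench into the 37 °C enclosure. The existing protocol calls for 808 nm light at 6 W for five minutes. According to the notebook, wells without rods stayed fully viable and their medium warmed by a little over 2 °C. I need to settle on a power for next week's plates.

I will titrate rod-free cells inside the warm enclosure first, from a tenth of the old power: 0.6, 1.2, 1.8, 2.4 and 3 W, alongside unirradiated wells. I expect 6 W to cause substantial loss, since tolerance can shrink three- to fivefold at body temperature. Calculating thermal dose from the notebook's two degrees could falsely reassure me, perhaps because the cells get hotter than the medium. I will read viability at 24 hours and stay below the first drop. That factor is thinly supported, so my own plates get the final say.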